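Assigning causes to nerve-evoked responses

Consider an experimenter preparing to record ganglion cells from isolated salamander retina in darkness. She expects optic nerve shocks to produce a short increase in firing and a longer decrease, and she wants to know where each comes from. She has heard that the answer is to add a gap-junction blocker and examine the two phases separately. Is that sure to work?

The comparison is a sound way to separate the phases, but it is not sure to identify the cause of both. It removes the decrease in most cells, and that phase is properly read as circuit feedback. It normally leaves the increase, whose source is still unresolved among altered intrinsic excitability, incompletely blocked coupling and chemical excitation. Run it nonetheless, because an ineffective bath shock or a lack of antidromic spikes cannot place either phase in the network.

Select cells with spontaneous firing above 1 Hz, and score both phases in each before and during 100 µM meclofenamic acid. When the decrease persists, establish independently that the junctions are blocked. When both phases disappear and antidromic and spontaneous spikes continue, consider coupling for both. Test dependence on inhibition separately, using 100 µM picrotoxin plus 1 µM strychnine.

In the usual case, only the decrease disappears. Report it as dependent on coupling, describe the increase as resistant to the blocker, and go on to confirm uncoupling and test glutamate antagonists.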